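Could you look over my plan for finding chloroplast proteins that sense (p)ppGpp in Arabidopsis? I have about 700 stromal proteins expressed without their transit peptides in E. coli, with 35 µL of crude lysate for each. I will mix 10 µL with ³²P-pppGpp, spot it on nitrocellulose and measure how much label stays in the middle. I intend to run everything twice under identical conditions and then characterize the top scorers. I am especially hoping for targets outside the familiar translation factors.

Use your second run for a complete pass with 100 µM unlabeled GTP. Both E. coli and chloroplast GTP-binding proteins can capture your probe, raising the baseline and widening the spread. The selective sensors you want could miss the cutoff twice and never be characterized. GTP should occupy the shared sites while largely sparing selective ones.

First, pilot both conditions on empty vector, a GTPase and a known selective binder. The first two signals should fall while the third stays distinct. Otherwise, titrate the GTP.

Next, mix 10 µL of each lysate with 10 µL of roughly 0.2 nM probe, with or without GTP. Wait 10 minutes and spot 2 µL. For each plate and condition, subtract the mean fraction bound and divide by the standard deviation, leaving out controls.

Pursue anything above 2.5 in either run, because genuine targets that also bind GTP may appear only without it. Check the raw fractions and confirm with purified protein. Support for the extra yield is limited, so I cannot promise new targets, but comparing your two lists will tell you.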